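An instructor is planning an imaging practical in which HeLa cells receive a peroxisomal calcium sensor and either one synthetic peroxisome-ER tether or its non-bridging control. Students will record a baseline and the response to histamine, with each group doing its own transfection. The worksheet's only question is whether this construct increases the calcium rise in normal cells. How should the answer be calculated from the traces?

Each trace consists of a resting level, B, plus a response to ER release. After 100 µM histamine in calcium-free buffer, the rise is therefore R = peak − B.

Control cells have their native contacts and give an expected rise N. Tether cells give N + E, where E includes everything the construct changes. Subtracting gives

E = mean R with tether − mean R with control.

This subtraction falls short when someone reads it as an effect of gap width, because linkers can also alter targeting and peroxisome position. It also cannot establish replacement of ACBD5, since a tether that enhances the normal rise can give no detectable rescue after depletion.

The worksheet asks only about one construct in normal cells. Any movement of peroxisomes is legitimately part of E, and no depletion is needed.

Have each group calculate E and list baselines separately, then find the mean and confidence interval across the independent transfections. If the interval lies above zero, conclude that the construct increases the rise in normal cells.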